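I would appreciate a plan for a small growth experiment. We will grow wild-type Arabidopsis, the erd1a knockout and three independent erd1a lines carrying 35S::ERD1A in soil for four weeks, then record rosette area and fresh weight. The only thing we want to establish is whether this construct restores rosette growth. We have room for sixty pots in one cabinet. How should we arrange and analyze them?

Your existing lines suit this purpose. Strong ERD1A expression misleads when the claim concerns phosphate flux, since such plants can grow well while releasing two to three times the normal amount. That claim calls for efflux measurements in native-promoter lines. You are asking only about rosette growth, which 35S-driven ERD1A does rescue, so a standard growth comparison will do.

Set up twelve blocks of five pots, with one plant of each genotype placed at random in every block. Use seed of similar age, stratify it together, and keep soil and watering uniform. At four weeks, photograph the rosettes from above with a scale, then cut and weigh them promptly at the same time of day.

Analyze area and weight with genotype and block as factors. Compare each transgenic line with both the knockout and wild type, and give confidence intervals for the differences. If the lines outgrow the knockout and come close to wild type, conclude that the construct restores rosette growth.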